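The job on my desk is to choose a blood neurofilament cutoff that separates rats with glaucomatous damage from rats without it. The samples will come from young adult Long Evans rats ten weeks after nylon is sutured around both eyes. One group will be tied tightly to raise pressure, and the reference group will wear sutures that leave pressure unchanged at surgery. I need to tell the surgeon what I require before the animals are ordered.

My cutoff depends on the reference rats having normal pressure for all ten weeks, and a reading at surgery cannot tell me that. In these rats, a snug suture with no immediate effect produces sustained hypertension in about half of eyes within three to five weeks. Those eyes lose ganglion cells. I would be labelling damaged animals as healthy, and a good marker would appear to give false positives.

So I need the reference sutures tied very loosely, with gaps showing between nylon and conjunctiva. That makes hypertension less frequent, but some eyes still develop it, so I also need a pressure history for every eye. We will habituate the rats to the rebound tonometer, record baselines, and measure them awake each week between 10 am and noon.

I am fixing the rule now: an eye qualifies if at least 80% of its readings are below 20 mmHg. Since one blood sample reflects both eyes, I will request visible gaps and weekly readings through week ten, and use reference blood only from rats whose two eyes qualify.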